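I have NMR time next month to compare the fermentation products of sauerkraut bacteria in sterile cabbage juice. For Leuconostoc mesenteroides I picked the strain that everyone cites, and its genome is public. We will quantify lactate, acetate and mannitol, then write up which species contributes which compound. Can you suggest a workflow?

Going straight to the spectrometer could lead you to write that the species lacks a product when only your strain has lost it. Gardnerella vaginalis illustrates the danger. Its type strain, ATCC 14018, carries a prematurely terminated pyruvate formate-lyase gene and yields no detectable formate, although UPII 315-A makes formate that another vaginal bacterium can use. I do not know that your Leuconostoc has any defect, but citations cannot rule one out.

This week, match each compound to its enzymes: lactate dehydrogenase for lactate, phosphoketolase and acetate kinase for acetate, and mannitol dehydrogenase for mannitol. Translate your strain's genes and line them up against those of other isolates. Look for shortened proteins and shifted frames, even where the database search reports a match.

Next week, confirm the stock's identity and run a 48-hour anaerobic pilot in triplicate, making sure fructose is available for mannitol production. Subtract uninoculated juice from the same batch. Measure the compounds themselves, because a dense culture can still lack a pathway.

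Keep the popular strain if both checks pass. Otherwise, give its NMR slot to a verified producer.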